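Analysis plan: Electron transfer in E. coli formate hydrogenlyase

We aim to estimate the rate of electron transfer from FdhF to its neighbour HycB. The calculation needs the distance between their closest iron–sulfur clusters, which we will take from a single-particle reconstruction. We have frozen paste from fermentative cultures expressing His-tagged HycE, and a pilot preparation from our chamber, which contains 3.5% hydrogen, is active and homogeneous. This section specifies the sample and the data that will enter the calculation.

We will prepare the imaging sample in air, from lysis to vitrification. Chamber purification under hydrogen preserves hydrogenase activity but removes almost all FdhF, which would leave no distance to measure. Air retains it on some complexes. Before imaging, we will require an 80 kDa band that co-elutes with the Hyc subunits and is confirmed as FdhF by mass spectrometry. Only particles containing FdhF will enter the reconstruction. We will report the distance and rate for the air-exposed complex and will not extend the calculation to the [NiFe] site, which oxygen damages.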